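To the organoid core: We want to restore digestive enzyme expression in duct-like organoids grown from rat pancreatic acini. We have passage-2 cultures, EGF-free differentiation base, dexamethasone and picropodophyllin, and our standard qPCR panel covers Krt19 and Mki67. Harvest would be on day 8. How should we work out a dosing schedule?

Your panel reports the start of a transition, whereas you want its completion. Treatments can trigger the first without delivering the second. Young malaria parasites pulsed with dihydroartemisinin, for example, can show more of an early sexual marker without yielding more sexual forms, possibly because only some genes switch on. Your panel could similarly approve a schedule that leaves cells immature.

In mouse organoids it does. Both drugs initiate redifferentiation but, for unknown reasons, hinder maturation after day 4, although Krt19 and Mki67 fall regardless. For rat, that is only a suspicion.

Start with 10 µM dexamethasone and 0.2 µM picropodophyllin on days 0 and 2, then change completely to base without either on days 4 and 6. Compare against continuous dosing and base alone, and let day-8 Amylase and Cpa1 decide.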